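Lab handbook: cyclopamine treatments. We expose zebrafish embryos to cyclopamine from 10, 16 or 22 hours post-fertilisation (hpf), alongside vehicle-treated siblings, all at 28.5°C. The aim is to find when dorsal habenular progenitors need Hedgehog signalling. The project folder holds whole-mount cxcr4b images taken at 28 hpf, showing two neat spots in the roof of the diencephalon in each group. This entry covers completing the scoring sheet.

Symmetric spots at 28 hpf are the pattern of pineal projection neurons, which also express cxcr4b and can survive complete habenular loss. Habenular signal then amounts to a few left-sided cells at most. Enter these images as "probably pineal; progenitors undetermined".

1. Repeat the treatments and fix at about 36 hpf, when habenular expression is robust. Match stages, because drugs can slow development.
2. Check that virtually every vehicle control is positive, since this timing is based on few embryos.
3. Combine fluorescent cxcr4b hybridisation with HuC/D and DAPI, and image dorsally by confocal. Trace the pineal first, then score left and right habenulae. Use position, because HuC/D labels both structures.
4. Stain brn3a at 48 hpf, ignoring the tectum. Losing both markers suggests an early defect, while losing only brn3a suggests a later one.
5. Inspect retinal cxcr4b, tectal brn3a and pineal HuC/D to guard against failed staining.
6. Where signal is reduced, use DAPI to distinguish fewer cells from dimmer ones. Examine pax6a, neurog1 and neurod4 within that territory, since surrounding expression hides local loss.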